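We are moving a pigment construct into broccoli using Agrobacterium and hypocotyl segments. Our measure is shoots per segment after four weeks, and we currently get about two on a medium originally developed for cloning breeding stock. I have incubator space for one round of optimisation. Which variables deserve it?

Test seedling pretreatment and auxin, using inoculated segments, because infection can reduce regeneration and change hormone needs. In Chinese cabbage, germinating donors on 50 µM tenoxicam can add a third or more to shoot yield, while later dosing appears ineffective. Supplementing only your shoot medium could therefore miss a benefit.

Tenoxicam is unreliable across species, including brassicas, so apply it separately during germination, co-cultivation and shoot induction, each against solvent. Also compare your existing NAA level with several higher ones without altering cytokinin. Keep only changes that improve your broccoli counts.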